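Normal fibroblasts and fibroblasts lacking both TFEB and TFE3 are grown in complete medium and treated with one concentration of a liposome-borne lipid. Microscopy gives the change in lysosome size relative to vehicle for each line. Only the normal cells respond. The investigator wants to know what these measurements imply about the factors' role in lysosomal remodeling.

Two processes generate each measurement. Dose becomes load through L = f(dose), and load becomes enlargement through R = g(L). Microscopy reports only g(f(dose)), and a knockout could alter either function.

A change in f is plausible. Without any starvation, these knockouts can collect less dextran and show no measurable cholesterol gain from liposomes. When L is zero, R is zero whatever the downstream machinery can do. Findings differ across laboratories, so f needs checking in your cells.

It follows that comparing g requires fixing L. Begin by measuring cargo in washed cells across doses and times, including early times and higher knockout doses, while watching vehicle toxicity. Calculate L = treated content − vehicle content, both per milligram of protein, and verify lysosomal arrival by imaging. From each line's curve, read off concentrations giving the same loads at the same duration.

Treat at those concentrations, measure L again, and fit R = genotype + L + genotype × L over the common range. A single curve implicates delivery, whereas separate curves suggest that g differs. Without a common range, g cannot be compared.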